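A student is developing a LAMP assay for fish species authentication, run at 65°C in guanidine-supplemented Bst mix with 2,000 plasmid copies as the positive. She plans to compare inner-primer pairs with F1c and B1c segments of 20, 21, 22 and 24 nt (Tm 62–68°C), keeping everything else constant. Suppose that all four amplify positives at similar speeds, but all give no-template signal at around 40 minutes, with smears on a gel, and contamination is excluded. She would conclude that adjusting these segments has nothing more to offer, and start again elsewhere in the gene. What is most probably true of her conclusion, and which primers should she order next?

With contamination excluded, late smears most likely come from primers copying one another. The unchanged F2 and B2 ends, or the other primers, could be seeding this, in which case redesign might eventually be needed. But first I would ask whether her comparison really tested what F1c and B1c can do.

In a true product, each segment folds back onto its complement on the same strand. Because the partners are tethered, their effective concentration is high, and the stem should be more stable than a Tm calculated for two free oligos suggests. Similar positive speeds from 20 to 24 nt fit with all four having stability to spare.

The same segments also sit on the most abundant primers in the tube, where they can pair with other primers or fold imperfectly. Once copied, their complements become new 3′ ends that can prime again. All four versions presumably share a core of about 20 nt, so any troublesome motif within it was present every time. She has only compared long, stable segments with slightly longer ones.

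Cutting well below 20 nt could remove such a motif or weaken accidental pairing while the correct foldback still works. The cost could be slower positives, and guanidine makes the exact limit hard to predict, so a short series is better than a single guess.

Her conclusion is therefore probably premature. I am fairly confident of that, though less sure that shortening will remove the background completely. She should stay at this site and order FIP and BIP pairs with F1c and B1c trimmed from their 5′ ends to about 18, 16 and 14 nt, leaving F2, B2 and the other primers unchanged. She should choose the pair with the widest gap between positives and replicated blanks, then confirm it near the required detection limit, since 2,000 copies could conceal lost sensitivity.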